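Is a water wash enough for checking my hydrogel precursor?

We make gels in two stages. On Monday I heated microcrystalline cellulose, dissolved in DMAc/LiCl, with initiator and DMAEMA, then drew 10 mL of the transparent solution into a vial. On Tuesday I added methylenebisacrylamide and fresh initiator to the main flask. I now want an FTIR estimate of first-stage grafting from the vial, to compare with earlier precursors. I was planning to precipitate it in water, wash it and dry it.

Go ahead with the workup you planned. Empty the vial into a large excess of deionized water and let the solid stand for roughly five days, with a water change every other day, to draw out solvent, salt, monomer and free polymer. After vacuum-drying to a stable mass, divide the ester intensity at 1724 cm⁻¹ by the glycosidic intensity at 897 cm⁻¹. You can compare that value with earlier precursors prepared and scanned in the same way.

Extra preparation becomes necessary when DMAEMA has polymerized alongside a crosslinker in the cellulose solution. Such a sample can contain insoluble gel particles even while it flows, and these need spinning and filtering out before water traps them in the product. Your vial was filled on Monday, however, and the methylenebisacrylamide went into the flask on Tuesday. The material you are measuring never met it, so that separation would serve no purpose.

As usual, describe the ratio as a comparative measure. Some entangled chains may outlast washing, and FTIR by itself cannot confirm that they are bonded to the backbone.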